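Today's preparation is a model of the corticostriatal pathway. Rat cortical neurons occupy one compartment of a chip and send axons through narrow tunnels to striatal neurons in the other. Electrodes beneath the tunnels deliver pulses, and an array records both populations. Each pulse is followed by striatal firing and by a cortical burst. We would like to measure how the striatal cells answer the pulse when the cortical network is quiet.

These recordings arise because each pulse launches spikes in both directions, recruiting cortex through its glutamate synapses. So block those synapses with CPP and CNQX, 50 µM each, on the cortical side, and keep the striatal medium about 2 mm higher. Why not tetrodotoxin? Even against that flow, it can erase most of the evoked response, probably by reaching the axons you stimulate. The antagonists leave those axons conducting. Experience comes from one hippocampal device, so confirm that cortical bursts disappear while striatal responses survive.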